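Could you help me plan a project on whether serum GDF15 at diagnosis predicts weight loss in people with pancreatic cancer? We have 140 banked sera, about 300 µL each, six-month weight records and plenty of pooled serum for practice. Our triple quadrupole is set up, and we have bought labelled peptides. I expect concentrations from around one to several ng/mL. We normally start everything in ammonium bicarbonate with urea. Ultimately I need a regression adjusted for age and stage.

Your regression depends on how much GDF15 survives the removal of abundant proteins, so settle that first. Use pure water and about 60% acetonitrile. Salt makes small proteins precipitate at lower solvent percentages, closing the window in which albumin drops out and they stay dissolved. Retreating to 50% leaves more albumin behind.

1. Keep your usual buffer out of this stage. Phosphate and PBS spoil the separation, and ammonium bicarbonate is untested but suspect. Urea may keep albumin soluble, and acetonitrile already partly unfolds proteins.

2. Check the window on your pool, diluted with an equal volume of water, since the evidence is thin at this dilution. Try 45–70% acetonitrile in five-point increments. For a final fraction f, add the aqueous volume multiplied by f/(1 − f).

3. Examine every pellet and supernatant by stained gel and GDF15 immunoblot, because a gel alone cannot show target loss. Select the lowest percentage that removes albumin and retains GDF15. If none qualifies, increase the water before reducing the percentage.

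4. Measure recovery by adding intact GDF15 to serum before precipitation and, separately, to finished supernatant. Subtract the unspiked signal from each and divide the first by the second. Your labelled peptides arrive too late to correct this loss.

5. Process the patient samples. For 60%, mix 100 µL of serum with 100 µL of water, then 300 µL of acetonitrile. Bath-sonicate at 20 °C for 10 minutes, centrifuge at 12,000 × g for 10 minutes, and vacuum-dry the collected supernatant.

6. Expect roughly 40 µg of protein. Allow for an additional size-exclusion step to approach 1 ng/mL, and digest and quantify with your labelled peptides.

7. Run replicate preparations and compare a subset with ELISA. Individual measurements may vary by about a third, and agreement may be only moderate.

8. Once the assay is validated, regress weight change on log GDF15, age and stage. Remember that measurement noise tends to weaken the apparent association.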